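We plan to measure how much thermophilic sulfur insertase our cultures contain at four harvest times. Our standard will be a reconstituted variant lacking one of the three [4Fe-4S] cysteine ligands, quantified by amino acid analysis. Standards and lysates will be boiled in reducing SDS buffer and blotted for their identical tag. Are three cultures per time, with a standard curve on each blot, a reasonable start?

A lightly disabled protein used as a reference makes me ask whether anything relies on its being dead. Small changes often leave plenty of function, which raises any baseline built on them.

Your variant may well be active. After reconstitution, single variants can have almost wild-type absorbance and roughly two-thirds activity, probably because the weakened site refills. For a ligand test, you would need spectra from before and after that step, along with double and triple substitutions.

But you are measuring tagged polypeptide. Boiling in reducing SDS dismantles the site, and amino acid analysis gives the standard's concentration regardless of its cluster content. A fully active standard would yield the same answer as a dead one. Keep the variant, start with three independent cultures per time, and read each lysate within its blot's linear range.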